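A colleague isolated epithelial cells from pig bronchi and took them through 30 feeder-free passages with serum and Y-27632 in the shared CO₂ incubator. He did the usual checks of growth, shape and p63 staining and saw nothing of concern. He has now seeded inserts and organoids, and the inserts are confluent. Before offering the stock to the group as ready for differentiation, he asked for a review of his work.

Calling this stock ready would mistake healthy growth for the ability to differentiate. The shared incubator runs at ambient oxygen. After such long expansion there, pig airway cells almost always round up and lift off within about two weeks at air-liquid interface, and their organoids break apart. Neither confluence nor p63 warns of this, and neither low oxygen nor Y-27632 during differentiation prevents it.

He should start a new isolate now and keep it at 2% O₂ and 5% CO₂ throughout expansion, in his existing medium with 10 µM Y-27632. At the intended passage, he should seed 200,000 cells/cm², wait two to four days for confluence, and then feed from beneath only. Differentiation belongs at ambient oxygen, with the inhibitor retained.

This advice comes from one laboratory's limited experience, so his current inserts are worth following for three weeks. Detachment, or resistance sinking to baseline around day 14, would disqualify the stock. Any stock he distributes should first show lasting resistance and stain for both cilia and mucins.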